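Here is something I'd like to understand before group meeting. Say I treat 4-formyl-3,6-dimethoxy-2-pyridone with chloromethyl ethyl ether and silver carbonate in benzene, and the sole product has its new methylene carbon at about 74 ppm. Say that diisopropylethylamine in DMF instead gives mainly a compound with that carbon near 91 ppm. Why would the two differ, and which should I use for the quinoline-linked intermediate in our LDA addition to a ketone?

Those shifts would indicate the N-isomer and the O-ether respectively, which is how this aldehyde behaves. The solvent switches the site of reaction, but how it does so remains unresolved.

Avoid telling the group that silver directs the reagent to nitrogen. With the amine alone, benzene still gives almost wholly N-product. Dichloromethane leans towards nitrogen by about 4:1, and DMF leans towards oxygen by a similar margin. That is a trend with polarity, which falls short of a mechanism.

Your choice is clear regardless. The O-protected quinoline intermediate adds to a Mannich base ketone in around 60% yield, and its N-protected counterpart fails. An overly stabilised anion is one unproven explanation, and deprotonation at another site is also possible.

Make a 0.3 M solution of the pyridone in DMF with no silver. Add 2 equivalents of diisopropylethylamine and then 3 of the chloromethyl ether, guarding against its carcinogenic vapour. Give it 3 hours at room temperature and elute from silica with 9:1 hexanes/ethyl acetate, expecting about 70%. Build your intermediate from the 91 ppm compound.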